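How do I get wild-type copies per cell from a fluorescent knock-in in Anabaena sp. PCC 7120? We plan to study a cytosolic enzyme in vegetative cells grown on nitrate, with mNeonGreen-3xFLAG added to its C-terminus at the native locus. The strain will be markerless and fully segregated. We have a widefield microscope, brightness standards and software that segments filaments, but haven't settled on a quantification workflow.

Best answer. There are two conversions in your question, from light to tagged molecules and from tagged molecules to what an unedited cell contains. Standards handle only the first. The second is easy to skip, but changing a protein in order to see it can also change how fast it is made or removed, whatever care you take over the locus.

In your case, I would suspect a count below the wild-type level. In another cyanobacterium, Synechococcus elongatus, scarless fusions with this tag tend to be about half as abundant as the native proteins, perhaps because they are degraded. Brightness still broadly follows published abundances, so a plausible-looking signal is no reassurance. The evidence is slim, and most yeast proteins show no clear drop on tagging, so Anabaena needs its own measurement.

Start by counting the fusion against your standards, with autofluorescence subtracted. Run a western blot to check for free fluorophore, which would inflate that count.

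Next, grow tagged and wild-type filaments side by side, with about four cultures each. Submit whole-cell lysates for mass spectrometry, and compare the peptides that the native enzyme and the fusion have in common, normalized to the bulk proteome. This gives r, tagged abundance over wild-type abundance.

Report your count divided by r. If you count 6,000 fusions per cell and r turns out to be 0.5, your wild-type estimate is 12,000.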